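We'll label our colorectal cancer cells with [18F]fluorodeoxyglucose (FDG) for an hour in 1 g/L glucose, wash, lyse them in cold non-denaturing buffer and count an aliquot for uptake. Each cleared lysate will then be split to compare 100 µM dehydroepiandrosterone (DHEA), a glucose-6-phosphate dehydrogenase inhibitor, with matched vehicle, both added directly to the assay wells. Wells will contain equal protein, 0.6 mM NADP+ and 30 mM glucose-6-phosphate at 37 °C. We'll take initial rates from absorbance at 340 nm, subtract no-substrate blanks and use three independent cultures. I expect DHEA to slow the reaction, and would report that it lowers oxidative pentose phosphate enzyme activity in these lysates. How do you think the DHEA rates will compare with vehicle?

For DHEA to slow this reaction, the signal has to come from glucose-6-phosphate dehydrogenase (G6PD), the labeling has to leave the enzyme working, and the inhibitor has to act at these substrate concentrations.

I'll take the FDG first. Its phosphate will be in the lysate, but at tracer levels, which are negligible against 30 mM glucose-6-phosphate. Decay won't produce meaningful absorbance at 340 nm, and both arms come from the same lysate anyway. Washing and dilution leave little of the labeling glucose, while the no-substrate blanks cover NADP+ reduction from endogenous metabolites.

The substrate-dependent signal should then be mainly NADPH from G6PD. Downstream 6-phosphogluconate dehydrogenase can add a second NADPH, but it depends on G6PD for its substrate. That could alter the apparent percentage inhibition, though I can't see it reversing the direction, especially with initial rates.

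My biggest question is whether an inhibitor still inhibits with this much substrate. Glucose-6-phosphate is hundreds of times above its Km, and NADP+ is also saturating, so a competitive inhibitor could be swamped. But DHEA inhibits human G6PD uncompetitively with respect to both substrates. It binds the substrate-loaded enzyme, so saturation favors its action. The remaining activity should be about 1/(1 + I/Ki), and taking Ki as roughly 10 to 20 µM gives about 10 to 20% of the vehicle rate at 100 µM.

Will all of that DHEA be available? It is hydrophobic and near its aqueous solubility limit, and some may bind protein or plastic. Even if only a quarter stayed free, though, I'd estimate more than 50% inhibition. It acts directly, without needing cellular metabolism, and adding it to the wells means it can't be lost during washing or lysis. It has no appreciable absorbance at 340 nm, and matched vehicle covers the solvent.

The proposed claim is limited to enzyme activity in these lysates, which is what paired rates from three independent cultures measure. I expect the DHEA rates to be clearly below vehicle, probably by half or more, with some residual activity. I'd go ahead with the assay as designed.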